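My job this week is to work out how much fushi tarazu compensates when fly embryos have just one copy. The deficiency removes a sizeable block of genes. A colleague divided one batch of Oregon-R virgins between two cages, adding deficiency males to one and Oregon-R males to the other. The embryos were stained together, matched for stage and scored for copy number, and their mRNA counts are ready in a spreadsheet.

A large deletion would worry me if the mothers carried it, because altered eggs can increase zygotic expression and exaggerate compensation. Here it came from the males, and both cages had the same Oregon-R females. Maternal genotype therefore cannot explain a difference between the groups, and the ordinary comparison is sound.

I'll divide the average count in one-copy embryos by the average in the two-copy controls to get R, and give 2R − 1 as the fraction of lost expression made up. Then I'll bootstrap the embryos for a confidence interval and write it up.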